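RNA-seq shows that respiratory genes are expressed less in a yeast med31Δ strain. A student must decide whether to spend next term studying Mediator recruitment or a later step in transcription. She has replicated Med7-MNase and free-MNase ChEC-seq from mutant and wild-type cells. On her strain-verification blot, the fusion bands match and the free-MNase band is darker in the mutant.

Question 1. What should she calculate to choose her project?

Answer 1. She should divide upstream signal by gene-end signal within each library. U is the 500 bp upstream of the transcription start, respecting strand, and T is the 500 bp centered on the transcription end. After scaling to counts per million and averaging agreeing replicates, she compares log2(U/T) between genotypes across the respiratory set. Gene ends supply an equally digested background, provided they are unbound and not selectively altered by the mutation.

Question 2. How could dividing by free MNase send her toward the wrong project?

Answer 2. The mutant contains more free enzyme, which can inflate the denominator despite depth scaling. Retained Mediator would look lost, and she could spend months pursuing a nonexistent recruitment defect.

Question 3. Which outcome would justify each choice?

Answer 3. She first scores free MNase separately, looking for low, steady ratios well beneath wild-type Med7. A decline confined to Med7 then favors recruitment, while preserved enrichment favors a later step. This ratio has had little validation and can overlook small losses, so she should check by ChIP before committing.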